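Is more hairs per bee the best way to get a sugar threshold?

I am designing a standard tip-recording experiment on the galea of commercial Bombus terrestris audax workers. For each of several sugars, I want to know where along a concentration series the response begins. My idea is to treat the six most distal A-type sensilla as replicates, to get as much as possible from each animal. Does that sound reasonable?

Your six replicates include sensilla 4–6, which fire more to plain water than sensilla 1–3. Practical experience is that spike sorting does not tell those spikes apart from the main sugar neuron's, so the extra hairs bring extra background just where you are looking for a small response.

A water blank or a position term would correct for a background that stayed constant. You cannot rely on that here, because lactose, xylose and mannose above about 10 mM switch the water firing off. Giving up half the positions is a workable alternative, though it has not been compared with correcting the pooled data.

Record from sensilla 1–3 in every bee. Offer demineralised water and each sugar at concentrations including 10, 100 and 1,000 mM, stopping at 500 mM where solubility requires. Use 2 s contacts at least 3 min apart, and count spikes 0.1–1.1 s after the artefact. With bee as a random effect in a mixed model, take each sugar's threshold as the lowest concentration exceeding water at post hoc p<0.05.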